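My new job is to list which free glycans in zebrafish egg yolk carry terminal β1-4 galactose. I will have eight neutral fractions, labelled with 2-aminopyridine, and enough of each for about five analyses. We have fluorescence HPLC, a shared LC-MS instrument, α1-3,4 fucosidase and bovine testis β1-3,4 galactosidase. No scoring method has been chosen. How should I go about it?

The easy route is to digest and watch for shifts, but then a reagent proved on familiar material decides a census of unfamiliar material. Any local variant it fails to recognise drops out of the count. I remember that the standard DNA test for livestock Staphylococcus aureus CC398 recognises the Western lineage, and labels a separate Chinese animal lineage as human.

My equivalent test is the galactosidase, and its home ground is galactose on GlcNAc. My list could come out too short, with nothing in the controls to warn me.

The local variant here is known: Galβ1-4Gal. It withstands the bovine enzyme and keeps fucosidase off the antenna too, so even double resistance won't mean absence. I'll begin with LC-MS. Allowing for the single core GlcNAc common in free egg glycans, Hex5HexNAc3dHex2 fits two Lewis x antennae, and one or two more hexoses suggest caps. Extra mannose could fool me, so those peaks get MS/MS. For linkage, I'll order authentic standards and a β1-4-specific galactosidase, testing it on a known capped glycan before believing its negatives. Peaks I can't settle go down as "resistant, unresolved".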